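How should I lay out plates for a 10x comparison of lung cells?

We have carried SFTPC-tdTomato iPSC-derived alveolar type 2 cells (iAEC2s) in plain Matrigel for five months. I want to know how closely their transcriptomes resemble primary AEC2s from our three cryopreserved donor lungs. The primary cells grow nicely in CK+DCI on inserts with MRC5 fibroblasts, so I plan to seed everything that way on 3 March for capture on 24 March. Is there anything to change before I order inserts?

Best answer: The MRC5 cells that sustain primary AEC2s make iAEC2s lose their identity. Within a week, SFTPC and NKX2-1 fall, and a subset becomes KRT17-positive, KRT5-negative transitional cells. Your layout would therefore understate the resemblance. Three weeks is also too long, since iAEC2s reach confluence about three times sooner and gain KRT8 and KRT17 as they sit.

Keep your line feeder-free and use two start dates.

On 3 March, seed 5,000 unpassaged primary cells with 50,000 MRC5 per insert. On 17 March, plate iAEC2s alone in Matrigel droplets at 400 cells/µL, plus 10,000 per insert as a format control. Feed CK+DCI every other day, and adjust the dates to your growth rates.

On 24 March, capture both at similar confluence, along with uncultured AEC2s from those donors. Sort live cells, selecting EPCAM-positive cells from cocultures. Gating on tdTomato would hide drift.

Report that feeders and duration differ between groups. Evidence across lines is thin, so check yours by measuring SFTPC and KRT17 after a week with and without MRC5.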